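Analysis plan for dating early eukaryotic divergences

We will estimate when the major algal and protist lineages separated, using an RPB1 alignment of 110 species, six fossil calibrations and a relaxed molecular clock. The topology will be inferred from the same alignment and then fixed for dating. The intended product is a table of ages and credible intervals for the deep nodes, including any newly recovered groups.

Some of the most slowly evolving sequences in a deep RPB1 tree can form an unexpected clade that is highly supported and persists when fast taxa are excluded. A clock run on a fixed topology will date that node regardless, and its credible interval will omit any doubt that the group exists. Support and stability will therefore not qualify a new node for dating.

Before running the clock, we will compare the topology with established relationships and flag unexpected groups. Each will be sought in separate trees of other proteins, chosen so that its members are not unusually slow. We will also examine those genes for derived indels and intron positions common to the members. Simple concatenation will not replace this step, as it is unsettled whether the pattern extends to multigene alignments.

Corroborated groups will be dated whatever their rates. For the others, we will repeat the dating under plausible alternative placements and report how neighbouring ages shift. Each uncorroborated new group will appear in the table as unresolved by RPB1, with no age assigned.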